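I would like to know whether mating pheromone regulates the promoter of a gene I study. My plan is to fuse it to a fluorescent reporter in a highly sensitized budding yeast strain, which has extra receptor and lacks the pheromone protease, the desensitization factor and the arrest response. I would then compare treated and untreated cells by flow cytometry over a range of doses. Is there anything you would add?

Add a strain with the same reporter under a constitutive promoter. In cells like yours, alpha-factor raises reporter per cell by up to three- to fourfold without any specific regulation. That rise follows dose and depends on Ste12 just as real induction does, so your dose series cannot separate them.

Begin with triplicates of both strains and a reporter-free strain, untreated and at your highest dose, for your intended time. Collect side scatter along with fluorescence, and subtract the autofluorescence belonging to each treatment.

If the constitutive strain does not move, use your ordinary ratios.

If it gets brighter, include it at every dose and divide each cell's fluorescence by its side scatter before forming treated-to-untreated ratios. Should that return the control to about one, work with those values and show the raw ones alongside.

Should the control remain off, try your promoter's raw fold change over the control's instead, on the working premise that both are boosted alike.

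If only a modest effect remains, measure reporter mRNA before you call the promoter regulated.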